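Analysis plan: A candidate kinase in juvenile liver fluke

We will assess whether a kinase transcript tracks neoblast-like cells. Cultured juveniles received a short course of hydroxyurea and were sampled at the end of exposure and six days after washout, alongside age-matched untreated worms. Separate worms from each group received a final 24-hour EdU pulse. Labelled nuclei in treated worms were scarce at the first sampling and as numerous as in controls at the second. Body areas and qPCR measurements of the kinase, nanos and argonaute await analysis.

A neoblast transcript is expected to rebound after washout only if the proliferating population recovers. Recovery can fail after prolonged, high-dose hydroxyurea. Three days after a week at 25 mM, for example, juveniles may be growing while labelled nuclei remain scarce, although the evidence for this is narrow. Requiring a rebound would then reject true neoblast genes.

In our worms, pulse labelling returned to control levels. A final pulse measures current proliferation, so this arrest was reversible and we will apply the usual fall-and-rebound test.

1. We will normalise each transcript to stable reference genes, then divide by the age-matched untreated value at each sampling.
2. We will estimate the decrease during exposure and the increase after washout, with confidence intervals based on independent cultures.
3. We will advance the kinase if it both falls and recovers with nanos and argonaute. Staying low while those markers recover will count against it.
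4. If it passes, we will confirm its specificity by in situ co-localisation.

No further dose pilot is needed.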